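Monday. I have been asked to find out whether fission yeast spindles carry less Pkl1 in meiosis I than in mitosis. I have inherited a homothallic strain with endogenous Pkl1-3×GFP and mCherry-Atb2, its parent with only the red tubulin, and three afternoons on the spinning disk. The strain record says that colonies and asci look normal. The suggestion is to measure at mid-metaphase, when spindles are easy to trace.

I doubt metaphase will do. Abnormal spindles still yield spores, so that record says little. I should expect partial loss of Pkl1 function in meiosis I, meaning a short spindle lingering in metaphase and then protrusions in nearly every anaphase. I would be comparing healthy mitosis with disturbed meiosis.

Both strains therefore go on the microscope, in rich medium and on malt-extract pads. Vegetative cells beside the zygotes will reveal what the medium alone does. I will collect a stack a minute for four hours, following spindles to breakdown, and look for protrusions by eye. Then I will compare length, duration, speed and defects between strains within assembly, plateau and elongation. Twenty cells per group should expose large shifts, although twenty clean cells still allow a defect rate near 15%.

If assembly matches the parent, I will measure one minute before the plateau. On sum projections I will integrate background-subtracted line scans and divide GFP by tubulin, since meiotic spindles hold more tubulin. My report must say that native Pkl1 levels could differ.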